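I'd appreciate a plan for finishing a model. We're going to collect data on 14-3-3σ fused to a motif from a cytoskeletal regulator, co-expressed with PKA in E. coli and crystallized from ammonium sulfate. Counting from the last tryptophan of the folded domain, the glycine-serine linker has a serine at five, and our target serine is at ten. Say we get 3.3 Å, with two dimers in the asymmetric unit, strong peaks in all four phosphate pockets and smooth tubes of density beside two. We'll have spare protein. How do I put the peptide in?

Trace each tail outwards from the folded domain, in a map calculated without peptide, before naming any residue in a groove. In these fusions, the linker can run backwards through a neighboring dimer's groove with an apparently phosphorylated serine in the pocket. This is known from a lone low-resolution structure, so your motif is still the first hypothesis. But smooth tubes won't identify it, and copying a known complex could give you the wrong residue and direction.

1. Display symmetry mates and find which chain supplies each tail, since tails often bind a neighboring dimer.
2. Treat the four grooves separately. The two with isolated peaks may hold only sulfate.
3. Call the supplying chain's conserved tryptophan zero and count along the density to the pocket.
4. Measure from the tryptophan's alpha carbon to that of the pocket residue. Position n can be at most 3.8 × n Å away, which gives 19 Å for your linker serine and 38 Å for your target. A distance above 19 Å excludes the linker serine of that chain. A shorter one allows both, because the tether can loop.
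5. Where the density is poor, build each remaining candidate forwards and backwards. Refine them all with identical settings and compare omit maps. If the intended residue binds forwards, keep it, and keep the construct.
6. Otherwise, locate the phosphates in your spare protein by mass spectrometry. If the intended site lacks phosphate, improve its phosphorylation first. If the linker carries phosphate, try replacing its serines with glycine or alanine, preserving the spacing and the native threonine after the tryptophan. If it carries none, retrace and try crystallizing without sulfate.

In the final model, name the bound residue for each groove where these checks identify it, and report any others as ambiguous.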